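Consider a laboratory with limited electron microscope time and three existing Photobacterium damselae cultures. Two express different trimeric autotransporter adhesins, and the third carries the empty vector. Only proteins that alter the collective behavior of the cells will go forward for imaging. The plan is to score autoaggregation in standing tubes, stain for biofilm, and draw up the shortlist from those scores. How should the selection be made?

A shortlist built on those scores can discard an active protein. In at least one P. damselae strain with no detectable biofilm, expression of either of two such adhesins leaves settling and staining apparently unchanged, yet makes centrifuged pellets disperse more slowly. Any candidate that is negative in both tests should therefore have its pellet examined before it is rejected.

Grow the expressing and control cultures to late exponential phase, and dilute each in growth medium to an OD600 of 0.5. Transfer 5 mL to a 15 mL tube and centrifuge at 3,220 g for 5 minutes at 4 °C. Do not decant or shake, because the intact pellet is the object being tested. Place all tubes on a roller at 33 rpm at room temperature. Measure the supernatant OD600 in triplicate at 0, 30, 45, 60, 90 and 120 minutes.

Look at the control first. It must release cells gradually for a delay to be visible. If it collapses immediately or never loosens, try changing the spin and the sampling schedule.

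After the final sample, resuspend every tube completely and measure its total OD600. Agreement among totals lets you read a slower rise as slower dispersal. Disagreement means that unequal growth, lysis or residual clumps must be sorted out before the curves are used.

Perform at least three independent experiments. One suitable analysis takes the area under each curve and compares strains by one-way ANOVA followed by Tukey's test. Triplicate readings are averaged within an experiment and do not count as separate experiments.

A consistently slower rise is reported as increased resistance to dispersal. It does not establish autoaggregation, since the cells might grip one another, cling to the tube or pack differently. Where curves rise gradually and together, verify that the protein is on the cell surface before recording no detected effect under these conditions.

Give microscope time to every protein that reproducibly delays dispersal, even if its other two scores equal the control's.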